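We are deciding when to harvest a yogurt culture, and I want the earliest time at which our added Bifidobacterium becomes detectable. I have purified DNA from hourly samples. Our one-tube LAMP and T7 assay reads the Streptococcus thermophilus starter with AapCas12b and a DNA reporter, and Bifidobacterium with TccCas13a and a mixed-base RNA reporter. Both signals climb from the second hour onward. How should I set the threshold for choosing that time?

The usual choice is a threshold just above the no-template signal, but blanks leave AapCas12b inactive. Once activated, it can cut your RNA reporter, so you could be timing the starter twice. Findings on this are mixed, so first run plenty of starter-only DNA in the full assay.

A flat RNA channel lets you set the threshold normally. If it lights, limit TccCas13a to an internal control and move Bifidobacterium to HheCas13a with poly(U), which AapCas12b leaves intact. Establish that HheCas13a signals well in one pot, then remeasure your time course.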